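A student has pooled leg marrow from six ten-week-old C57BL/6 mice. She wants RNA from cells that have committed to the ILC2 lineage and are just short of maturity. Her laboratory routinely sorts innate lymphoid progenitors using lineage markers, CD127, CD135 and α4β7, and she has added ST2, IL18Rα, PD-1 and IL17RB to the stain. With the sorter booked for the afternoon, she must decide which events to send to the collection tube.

The routine template needs one crucial change, which is to remove its α4β7 gate. Developing cells turn this integrin down as they turn IL17RB on, so a template that works for uncommitted progenitors leaves few late precursors to collect.

Begin with live, single, lineage-negative cells and take those that are CD127⁺ CD135⁻. Next, display ST2 against IL18Rα and enclose the ST2⁻ IL18Rα⁺ population. It may seem natural to expect committed cells to have shed IL18Rα, but they keep it until after ST2 has appeared. Finally, display PD-1 against IL17RB and sort the PD-1⁻ IL17RB⁺ cells. Place each boundary using a fluorescence-minus-one control.

Before collecting, compare α4β7 on the target with that on the neighbouring PD-1⁺ IL17RB⁻ progenitors. The target should be dimmer.

Because this staging has a narrow evidence base, reserve some cells from RNA extraction. Five days on OP9-DL1 with 20 ng/ml IL-7 and 50 ng/ml SCF should yield mainly CD25⁺ ICOS-high ILC2s, although only clonal assays can establish commitment cell by cell.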